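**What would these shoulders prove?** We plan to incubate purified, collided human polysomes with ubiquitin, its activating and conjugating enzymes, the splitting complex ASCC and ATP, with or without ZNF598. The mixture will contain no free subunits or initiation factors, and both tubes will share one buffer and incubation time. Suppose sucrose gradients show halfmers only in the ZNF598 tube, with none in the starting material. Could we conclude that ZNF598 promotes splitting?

**Best answer.** The usual objection is that polysomes decay during incubation, but your matched tube would reveal that.

You are also identifying a product by its position, which fails if something else can arrive there. A six-subunit protein, for instance, can leave a sizing column where a four-subunit one is expected. In anisomycin-treated cells, halfmers persist after ZNF598 deletion, perhaps because initiation complexes queue on mRNAs. Scoring them there exaggerates the remaining activity, and one scores the transfer of polysomes into 60S and 80S instead.

That error needs a second supply of halfmers. Your mixture cannot initiate translation, and in the outcome you describe, neither the input nor the reaction lacking ZNF598 supplies any. So yes, you could conclude that ZNF598 promotes splitting in this system. Integrate the shoulders in both tubes and report the difference as usual.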